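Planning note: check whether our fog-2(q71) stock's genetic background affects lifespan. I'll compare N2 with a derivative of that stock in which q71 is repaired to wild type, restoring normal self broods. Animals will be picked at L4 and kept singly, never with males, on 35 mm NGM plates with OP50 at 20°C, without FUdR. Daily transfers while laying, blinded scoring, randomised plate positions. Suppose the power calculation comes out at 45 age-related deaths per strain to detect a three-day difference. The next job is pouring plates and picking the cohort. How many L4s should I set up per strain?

The 45 refers to deaths I can count, so the number to pick depends on how many animals I expect to censor. The fog-2 label makes me wonder about unequal reproductive histories, since unmated females would produce no embryos and escape internal hatching. But q71 is repaired and self broods are normal. Both strains are selfing hermaphrodites, and picking them singly at L4 excludes mating damage, so neither needs a special allowance on that account.

Without FUdR, some mothers will bag, and others will rupture at the vulva. Those are ordinary losses at 20°C on OP50, and daily transfers will stop progeny from exhausting the food or being mistaken for the parent. The 35 mm plates put the wall close by, so I should also expect some animals to crawl up and dry out, plus a few handling injuries. Altogether, a loss of 20 to 30 percent seems a reasonable planning assumption.

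Could the background itself raise that figure? A stock maintained by mating might have accumulated variants affecting egg laying or roaming. Nothing I have points that way, though, and normal broods argue against a severe laying defect. A pilot to measure censoring would take weeks, whereas a modest surplus costs only some extra plates and transfer time.

What does need allowing for is chance. Dividing 45 by 0.7 gives about 65, but if losses really average 30 percent, that leaves each strain short roughly four times in ten. Starting with 75 gives an expected 52 or 53 deaths, with a standard deviation of about four, which puts the target about two standard deviations below expectation. The resulting 150 daily transfers are manageable during the laying period.

I'll set up 75 L4s per strain and pour for 150 animals at each transfer. I'm reasonably sure that will deliver at least 45 age-related deaths in both groups, and the rest of the design can go ahead as written.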